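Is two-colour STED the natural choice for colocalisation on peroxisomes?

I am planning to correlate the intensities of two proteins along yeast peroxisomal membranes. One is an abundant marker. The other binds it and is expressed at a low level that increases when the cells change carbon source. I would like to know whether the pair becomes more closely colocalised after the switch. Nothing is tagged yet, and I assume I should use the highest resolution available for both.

Your partner is scarce, and its level changes between the very conditions you want to compare. Independent noise biases r towards zero, so simply gaining signal can look like gaining colocalisation.

In Hansenula polymorpha, the HaloTag that gives clear Pex3 rings in STED gives only a faint, sparse Atg30 signal, even at higher expression. That shows general location, but tracing intensity along a membrane is more demanding.

I would begin with a Halo-tagged marker, silicon rhodamine and STED, plus a GFP-tagged partner recorded simultaneously in confocal mode. Fit circles to the rings and sample both channels, making the GFP band twice as wide. Take a moving average, then report Pearson's r and partner intensity per organelle. The price is an answer at confocal resolution.

Your protein may behave differently from Atg30. If you want to use its STED profile, first take two images of the same fixed cells in the lower-expression condition, and reject the profile as too noisy if it doesn't repeat. Unless the partner labels densely, go with GFP for that channel.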